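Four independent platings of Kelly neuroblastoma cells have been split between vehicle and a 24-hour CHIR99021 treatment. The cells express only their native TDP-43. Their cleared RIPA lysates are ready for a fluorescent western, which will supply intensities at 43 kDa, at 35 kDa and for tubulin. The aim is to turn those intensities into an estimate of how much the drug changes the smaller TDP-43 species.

The standard approach is to probe with Proteintech 10782-2-AP because its immunogen overlaps the fragment, but that confuses possible binding with adequate sensitivity.

Write the 35 kDa intensity as S = kF + B + e, where F is fragment amount, k is the antibody's response to it, B is background and e is noise. Subtracting local background leaves kF + e. At equal loading, if treatment leaves a fraction r of the fragment, the treated/vehicle ratio is:

R = (krF + e₁)/(kF + e₂).

R approaches r only when both signals greatly exceed noise. Basal F is tiny, so k is decisive. The polyclonal can leave kF within noise while displaying full-length protein clearly. Brightening the image scales noise too.

Therefore, start with Abcam ab57105 at 1:1,000, overnight at 4°C. Since r can be below 0.5, require a vehicle band that tolerates such a loss. Using unsaturated measurements, calculate fragment/tubulin, fragment/full-length and full-length/tubulin relative to vehicle.

This antibody ranking is empirical and inconsistent across laboratories, so test it on diluted vehicle lysate.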